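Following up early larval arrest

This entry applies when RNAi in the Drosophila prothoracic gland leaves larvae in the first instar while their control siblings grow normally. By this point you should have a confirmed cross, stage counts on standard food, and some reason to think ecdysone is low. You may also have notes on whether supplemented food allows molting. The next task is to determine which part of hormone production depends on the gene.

Molts on supplemented food arise in two ways. The compound may overcome the defect, or it may simply push more material through enzymes that RNAi has left partly active. The second route can take most larvae to L2, so outperforming vehicle at that stage does not identify the fault.

1. Give knockdowns and controls vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone in replicate. Include 5β-ketodiol and 5β-ketotriol where possible, because a late block and a general decline can otherwise look alike.
2. Include npc1a RNAi, starting with 40 µg cholesterol per ml of food. Its normal development shows what correcting a supply defect looks like.
3. Count L1, L2 and L3 on day 5 at 25°C, note size, and follow cholesterol groups onward. This step matters most, because it separates small, stalled L2 larvae from animals that have recovered.
4. Calculate (precursor − vehicle)/(ecdysone − vehicle) from L3 fractions, since ecdysone shows how much rescue is achievable. About one means full rescue. No cutoff is validated, so use replicate variation, and resolve weak ecdysone rescue before continuing.
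5. Read the compounds in pathway order. Essentially normal development on cholesterol suggests uptake or trafficking. A jump from poor to full rescue marks the last limiting step, though earlier ones may also be impaired. A gradual increase suggests reduced activity throughout.
6. Measure nvd, spok, sro, phm, dib and sad in dissected ring glands, because a small gland alone lowers whole-body values. Obtain L3 glands by delaying RNAi until L2 with temperature-sensitive Gal80. Raised npc1a or higher titers after cholesterol cannot prove a transport defect, as both also accompany low enzyme expression.
7. Keep the diagnosis provisional until expression agrees. These patterns rest on few knockdowns, and dose, uptake or stability can contribute to a gradient. Later arrests need later endpoints, and surplus substrate should not compensate for an enzyme null.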